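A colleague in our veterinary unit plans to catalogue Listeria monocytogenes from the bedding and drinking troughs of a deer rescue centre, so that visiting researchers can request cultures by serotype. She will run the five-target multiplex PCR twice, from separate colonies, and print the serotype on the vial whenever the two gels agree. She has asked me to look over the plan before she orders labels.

Both gels test the same genes, so their agreement cannot validate a 1/2b label. In ST782, which is 4b, and in certain 1/2a strains, those markers no longer match the antigens and give an ordinary 1/2b profile every time. Such strains occur in US wildlife and water, although their share of 1/2b profiles is unsettled. Unless an isolate is independently placed in an established 1/2b clone, she should confirm it by O and H serology or core-genome multilocus sequence typing against serotyped references. Until then, print "1/2b PCR profile, serotype unconfirmed."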